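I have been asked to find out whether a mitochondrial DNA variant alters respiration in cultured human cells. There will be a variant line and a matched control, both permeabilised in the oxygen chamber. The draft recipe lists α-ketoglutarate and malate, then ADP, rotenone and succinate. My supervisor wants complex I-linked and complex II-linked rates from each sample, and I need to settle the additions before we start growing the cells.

My succinate reading would be taken with the first substrates still in the chamber, and rotenone doesn't make them harmless. Isolated mouse brain mitochondria lose something like 40% or more of that rate when started on α-ketoglutarate in place of glutamate. A gap of about a fifth between groups can vanish that way.

My hunch is that permeabilised human cells could suffer too, though I'd have to run both starts side by side to know. As for why, one suspect is leftover oxaloacetate, a known inhibitor of succinate dehydrogenase, and another is α-ketoglutarate getting in the way of succinate transport. I needn't pick between them to change one reagent before work begins.

As a first try, I'll use 10 mM glutamate with 2 mM malate, add ADP and read the complex I-linked rate. Rotenone and succinate follow, and I'll compare absolute plateaus between the lines as well as control ratios. Any question about α-ketoglutarate oxidation can have a separate chamber. I'm taking it out of this recipe and putting glutamate in.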